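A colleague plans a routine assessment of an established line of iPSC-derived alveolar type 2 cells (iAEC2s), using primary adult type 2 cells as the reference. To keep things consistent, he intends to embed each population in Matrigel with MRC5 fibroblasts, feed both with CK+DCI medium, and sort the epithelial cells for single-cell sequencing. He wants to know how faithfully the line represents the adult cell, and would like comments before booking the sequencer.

Take the fibroblasts out of the iAEC2 cultures, and keep them for the primary cells. The same feeders do not treat both populations equally. Primary cells mostly retain SFTPC, whereas SPC2-ST-B2 iAEC2s grown with MRC5 in CK+DCI lose SFTPC expression and develop a KRT17-high subset within seven days. His plan risks counting a response to feeders as a defect of the line. The effect is unproven in other lines, but feeder-free culture is the place to start with them too.

He should plate iAEC2s in Matrigel droplets at 400 cells/µL in CK+DCI one week before capture. The slower primary cells need a three-week run, unpassaged, at 5,000 cells plus 50,000 MRC5 per insert. He should add uncultured cells from the same donors and avoid gating on an SFTPC reporter.

Should matched coculture be essential, he must first divide one iAEC2 suspension between inserts with and without fibroblasts, then run SFTPC and KRT17 qPCR on EPCAM-sorted cells at day seven. Unless both populations hold their identity in coculture, he should sequence iAEC2s grown alone.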